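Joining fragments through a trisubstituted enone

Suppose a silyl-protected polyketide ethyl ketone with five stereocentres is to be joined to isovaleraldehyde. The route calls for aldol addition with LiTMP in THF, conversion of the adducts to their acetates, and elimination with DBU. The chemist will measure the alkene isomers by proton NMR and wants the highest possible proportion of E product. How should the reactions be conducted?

Although the alkene appears in the last step, its geometry depends on the first. For such partners, enolization above −30 °C gives approximately 3:1 E/Z after elimination, while warming no further than −50 °C gives excellent E selectivity. The ratio is a rough guide drawn from few examples, and the cause is unknown.

Add the base (2 equivalents) dropwise at −78 °C, monitoring the internal temperature. After 30 minutes, warm to −50 °C for 20 minutes. Recool to −78 °C, introduce the aldehyde (1.5 equivalents), and quench with aqueous bicarbonate after 2 hours. Acetylate the purified, pooled adducts, then eliminate with DBU (35 equivalents) in THF overnight at room temperature.

Selectivity between −50 and −30 °C has not been established, so neither number marks a sharp boundary. With an untried ketone, run this sequence on a small scale alongside one identical except for enolization above −30 °C, and compare the crude enones by NMR. Wherever warming raises the Z content, adopt the cold schedule for all batches.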